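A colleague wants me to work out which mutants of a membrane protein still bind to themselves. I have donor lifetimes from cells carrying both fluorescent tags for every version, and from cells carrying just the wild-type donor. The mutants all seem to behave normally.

What I'm missing is a donor-only sample for each mutant. However healthy the protein looks, one distant substitution can alter its tag's lifetime as much as energy transfer would, so the wild-type reference could erase or invent binding. I can't predict which mutants, if any, are affected. I'll have each one imaged with and without acceptor in the same session, then use its own amplitude-weighted lifetimes in E = 1 − τ(with)/τ(without). Those efficiencies are what I'll compare, and I'll hold off on any verdict until I have them.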